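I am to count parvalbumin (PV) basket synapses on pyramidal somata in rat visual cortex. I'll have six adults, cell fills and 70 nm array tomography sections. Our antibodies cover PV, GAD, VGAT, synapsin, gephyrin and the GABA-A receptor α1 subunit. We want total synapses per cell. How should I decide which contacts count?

Antibody penetration is the usual worry, but sections this thin dispose of it.

What bothers me is the temptation to make one typical feature compulsory. Real cases without it would vanish unexamined. Fly geneticists meet this when they screen transposon excisions by PCR size: a line can look normal yet lack the protein, possibly through a small, distant lesion, and a useful mutant gets binned.

My compulsory feature would be the scaffold protein gephyrin, and my totals could come out low. In mouse neocortex, roughly 20–35% of verified somatic inhibitory synapses can lack detectable gephyrin, and requiring it favours large boutons. Labs disagree, and for rat this is only a suspicion.

So I'll find PV boutons with gephyrin hidden. I'll require GAD, VGAT and synapsin together on two consecutive sections, with α1 between bouton and soma on at least one. Only then will I score gephyrin, reporting its fraction separately for each cell and rat. To check the suspicion, I'll confirm strong staining at nearby dendritic synapses and take some gephyrin-negative contacts to serial electron microscopy.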